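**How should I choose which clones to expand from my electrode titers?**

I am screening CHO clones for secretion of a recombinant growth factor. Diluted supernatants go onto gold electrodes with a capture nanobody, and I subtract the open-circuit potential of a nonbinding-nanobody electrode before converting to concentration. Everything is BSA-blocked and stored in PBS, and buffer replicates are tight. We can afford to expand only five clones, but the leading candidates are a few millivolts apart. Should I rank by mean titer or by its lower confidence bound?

Either ranking could be wrong if your control responds to the supernatants. BSA-blocked nanobody surfaces can shift in potential after contact with nontarget proteins, even ones that wash away completely. Your clones release differing mixtures of host proteins, so subtraction could add a different error to each titer. Tight buffer replicates won't detect that, and confidence bounds won't correct it.

Start by plotting each electrode's change from its own baseline. Then test spare controls with your whole standard series and with spent medium from untransfected cells. If they move no more than blanks, you need no extra treatment. If they move further, remeasure as follows.

1. Prepare fresh electrodes with 0.1% BSA in the nanobody coupling buffer, and rinse with that buffer and then 1× PBS.
2. **Replace plain PBS storage with a night at 4 °C in 10 nM lysozyme in 1× PBS, for capture and control electrodes alike.** That is roughly 0.14 µg/mL, and it is the change that counts.
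3. Next morning, rinse with 1× PBS and leave them in blank sample buffer for 15 minutes at room temperature.
4. Use 0.001× PBS to rinse and to record baselines.
5. Incubate with supernatant for 15 minutes at physiological ionic strength, then repeat that rinse and recording.

Redo the protein challenge alongside untreated spares. Treated controls should now sit within blank variation, while capture electrodes still follow the standards. Give the capture electrodes unrelated proteins too, since they can shift the opposite way from controls. Count a clone as detectable only beyond three standard deviations from the protein-exposed control mean, on the binding side. Then rank by mean titer and retest close calls.

The fix is empirical and not widely validated, and complex samples can still move a control, so keep watching those traces. If your growth factor is acidic, positively charged lysozyme might associate with it. If that interferes, find another dilute protein blocker that steadies the control without costing signal.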